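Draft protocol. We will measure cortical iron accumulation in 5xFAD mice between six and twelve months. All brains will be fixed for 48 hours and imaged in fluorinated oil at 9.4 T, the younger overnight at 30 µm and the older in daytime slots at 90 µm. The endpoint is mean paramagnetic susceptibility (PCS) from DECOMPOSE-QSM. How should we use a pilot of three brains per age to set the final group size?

Comments. Unequal fixation is the usual concern in an age series, but every brain gets 48 hours.

The groups do differ in how finely they are sampled. When a model divides a signal between opposing sources, blurring the smallest sources can change the share awarded to each, and replication cannot remove that error.

Here the small sources are plaques, mainly diamagnetic and mostly under 70 µm wide, and only the older brains get voxels larger than that. The pilot could overstate the age effect, leaving you with too few animals for the real one.

In fixed amyloid-bearing cortex, going from 30 to 90 µm raises mean PCS while lowering the diamagnetic magnitude, |DCS|, probably because plaques are diluted and their fields poorly sampled. The components do not shrink together, so identical tissue appears to gain iron. Before calculating group size:

1. Acquire both pilot groups at 30 µm and denoise the complex data.
2. Crop k-space to 45, 60 and 90 µm at a fixed field of view.
3. Repeat unwrapping, background removal, per-echo inversion and decomposition, with kernels fixed in physical units.
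4. Plot PCS and |DCS| against voxel size, and choose one resolution for the whole study.
5. Take the age difference and variance from that resolution alone.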